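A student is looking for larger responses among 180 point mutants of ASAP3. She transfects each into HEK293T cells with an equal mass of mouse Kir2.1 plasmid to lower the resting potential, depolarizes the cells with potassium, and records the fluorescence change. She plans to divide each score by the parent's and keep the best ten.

**1. What produces each score?**

It combines voltage sensitivity with susceptibility to Kir2.1, which roughly halves ASAP3's response and shifts its midpoint positive. Suppression persists under voltage clamp and needs no ion conduction.

**2. Does dividing by the parent correct this?**

No. Single mutations and channel expression change the loss, so her winners may simply resist Kir2.1.

**3. What should she do?**

She should try Kir2.2, titrated against resting potential. Before screening, she should clamp the parent and several mutants with and without it, confirming that amplitudes, midpoints and rankings barely change.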